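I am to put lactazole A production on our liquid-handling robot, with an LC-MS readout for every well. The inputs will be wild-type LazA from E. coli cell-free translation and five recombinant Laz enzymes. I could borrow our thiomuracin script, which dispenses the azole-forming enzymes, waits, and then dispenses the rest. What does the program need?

The wait has to go. It suits thiomuracin, but here it would fill my plate with Ser10-lactazole, one dehydration short. A further pause before LazC would mainly give Dha4-lactazole, one dehydration over. To get authentic product with less than 1% of those, I need LazB, C, D, E and F to reach the precursor together. I'll load one reservoir with all five, Streptomyces tRNA-Glu, its synthetase and buffer containing ATP, magnesium and DTT. Then I'll program a single dispense followed by about 16 hours at 25 °C.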